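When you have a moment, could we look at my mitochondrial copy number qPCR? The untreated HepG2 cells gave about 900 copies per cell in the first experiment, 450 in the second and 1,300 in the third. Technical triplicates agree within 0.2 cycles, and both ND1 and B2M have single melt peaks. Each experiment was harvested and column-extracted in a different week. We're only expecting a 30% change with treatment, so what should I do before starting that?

I'd sort out extraction and harvest conditions first. Your triplicates show that pipetting is fine, but they say nothing about variation between preps or plates.

The likeliest cause is the columns, which recover small mtDNA circles and long nuclear DNA with different, variable efficiency, especially when overloaded. Next is the culture, since copy number shifts with confluence, passage and time since feeding. Third is drift between qPCR runs, as your whole threefold range is only about 1.5 cycles in the difference between ND1 and B2M.

To separate them, run all three existing DNAs on one plate, at two dilutions each. If they now agree, it was the runs, and an aliquoted calibrator DNA on every plate will correct it. If the ratio changes with dilution, suspect inhibition or unequal efficiencies, and check that both assays give 90 to 110% on a standard curve. If the differences persist, split one cell suspension into four pellets and extract on separate days. Disagreement points to extraction, while agreement points to the cultures.

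For extraction, I'd switch to direct proteinase K lysis of equal cell numbers, heat-inactivated and diluted, so nothing is selectively lost. Salting out works if you need cleaner DNA. If you keep the columns, load about a million cells and keep lysis and elution identical. For culture, fix the seeding density, passage range and feeding time, and harvest at around 70% confluence.

Then put untreated or vehicle controls in every experiment, with three wells per condition. Freeze the pellets, extract them together in mixed order, and run matched samples on the same plate. Analyse treated against control within each experiment, on the delta Ct scale, so weekly shifts largely cancel.

A 30% change is only 0.4 to 0.5 cycles, so first try six untreated wells. If their delta Ct standard deviation is about 0.2 or less, go ahead, planning on four to six independent experiments.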